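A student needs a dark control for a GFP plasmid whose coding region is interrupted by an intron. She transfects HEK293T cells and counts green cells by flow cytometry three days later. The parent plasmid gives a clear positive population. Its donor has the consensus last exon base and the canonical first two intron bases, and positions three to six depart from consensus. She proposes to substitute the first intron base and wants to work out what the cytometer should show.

Green cells arise when enough transcripts splice correctly, which depends on U1 pairing across the donor and its flanks. When both flanks match consensus, they probably sustain that pairing despite one donor substitution, and abundant plasmid carries many cells over the gate. Darkness then requires a second hit.

Here, positions three to six already depart from consensus, supplying one hit. Her substitution supplies the other. It follows that the usual expectation of nearly dark cells applies. She should make the single substitution as proposed and run it beside the parent with a transfection marker.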